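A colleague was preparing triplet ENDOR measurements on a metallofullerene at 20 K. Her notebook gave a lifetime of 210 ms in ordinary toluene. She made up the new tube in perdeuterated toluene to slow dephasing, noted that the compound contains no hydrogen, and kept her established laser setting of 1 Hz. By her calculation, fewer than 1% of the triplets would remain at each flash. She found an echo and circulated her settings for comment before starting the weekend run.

Lower the rate to 0.7 Hz and measure the lifetime in this tube before committing the weekend. The arithmetic is correct, but 210 ms belongs to the protonated sample. It corresponds to just under 5 s⁻¹, of which the solvent could supply around 1 s⁻¹. Deuteration can suppress that contribution, and a molecule without hydrogen is still exposed to its surroundings.

For planning, multiply by 1.3 to 1.4, giving up to about 295 ms. At that lifetime, 1 Hz would leave over 3% of the triplets, and her 1% target requires f ≤ 1/(τ ln 100), or about 0.74 Hz. The multiplier has very limited support, so it should only set up the measurement.

She should step the delay after the flash out to at least 1.5 s, slowing the laser further to fit that window. The slow absorptive tail, fitted separately from the early polarization loss, gives τ if spin–lattice relaxation is much faster. She can then reset the rate and verify that halving it leaves both τ and the signal per shot unchanged.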